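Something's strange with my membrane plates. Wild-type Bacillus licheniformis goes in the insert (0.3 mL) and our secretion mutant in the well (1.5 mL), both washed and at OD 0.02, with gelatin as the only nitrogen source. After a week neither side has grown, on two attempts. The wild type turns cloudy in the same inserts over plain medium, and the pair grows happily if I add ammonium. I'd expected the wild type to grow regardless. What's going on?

Most likely the mutant is eating the wild type's nitrogen. Secreted protease releases peptides into the medium, and these cross the membrane freely. With equal ODs and five times the volume, you have five mutant cells for every producer. The wild type needs those first peptides to grow and make more protease, so losing most of them stalls both sides. Growth over plain medium shows that dilution alone is tolerable, and ammonium rescues the pair because it removes the need for protease.

The effect varies with the organism and substrate level, and some mixtures are only delayed, so check it in yours. Next time, keep the wild type at OD 0.02 and put the mutant in at 0.02, 0.004, 0.0004 and zero, giving mutant to wild type ratios of 5:1, 1:1 and 1:10 plus your control, ideally at two gelatin concentrations. In another row, let the wild type turn faintly cloudy before adding the mutant. I'd expect the head start and the lowest ratio to work. Follow both sides by plate counts, since modest growth is easy to miss by eye, and patch some colonies from the well onto skim milk agar to check that the wild type hasn't crossed over. Continue until the counts level off, giving stalled wells a second week.

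The less likely explanation is that the starving mutant releases something inhibitory, which ammonium would also prevent. To separate the two, add a little filter-sterilised subtilisin to your original arrangement, with boiled enzyme as a control for the nitrogen it brings. Rescue by active enzyme alone points to peptide supply. Alongside it, grow the wild type over filtered medium from a stalled well. If that fails while fresh medium works, check the pH and remaining carbon source before blaming an inhibitor, and refresh the well medium during the run.

If you need the original ratio and a simultaneous start, add about 0.01% casamino acids to get protease production going, with a mutant-only control to show how much growth that supports. Pregrowing the wild type on gelatin should also help. If the layout is flexible, simply swap compartments, which puts the producers in fivefold excess.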